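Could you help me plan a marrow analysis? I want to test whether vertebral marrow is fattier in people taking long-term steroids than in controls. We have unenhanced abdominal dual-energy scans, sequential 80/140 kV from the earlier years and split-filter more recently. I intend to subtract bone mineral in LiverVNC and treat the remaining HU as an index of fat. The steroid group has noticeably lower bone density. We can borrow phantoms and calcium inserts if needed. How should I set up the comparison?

Switch off the iodine beam-hardening correction and validate the calcium subtraction before comparing groups. Otherwise, a difference in bone could pass for a difference in fat.

Start by scanning several calcium concentrations at head and abdominal diameters with each technique. Take the gradient of low-energy versus high-energy HU as your ratio. You may see it go up with diameter for sequential scans and down for split-filter scans. Check this locally, as evidence across systems is sparse.

The default correction follows iodine's steeper trend and moves calcium's ratio too far. Your sequential scans would lose roughly a fifth of the calcium estimate, with the unremoved mineral brightening the marrow. Controls have denser bone, so they would keep more and look less fatty. Your split-filter values could be pinned at the top or bottom of the scale, which no covariate can repair.

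Use each technique's abdominal gradient, match the basis materials to the background, and recalibrate enhancement against concentration. Subtracted inserts should agree with the blank at all concentrations. Once they do, compare marrow HU between groups within each technique.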